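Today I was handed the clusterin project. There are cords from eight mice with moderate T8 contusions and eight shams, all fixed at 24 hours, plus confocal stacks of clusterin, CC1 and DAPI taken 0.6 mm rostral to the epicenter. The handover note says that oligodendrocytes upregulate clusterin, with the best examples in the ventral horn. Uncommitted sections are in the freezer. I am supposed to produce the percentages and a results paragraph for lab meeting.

I should confirm those ventral horn cells with SOX10 and NeuN before counting any as oligodendrocytes. By this stage after contusion, CC1 can mark neurons in nearby grey matter, so our best examples might be neurons making clusterin. Tidy sham staining is no defence, because the extra labelling arrives with injury. A clean IgG control would not rule it out either.

The existing stacks give me only f × N + (1 − f) × O, where f is the neuronal share of CC1 cells, and N and O are the clusterin-positive rates in those neurons and in real oligodendrocytes. That total could climb while O stays flat. The evidence behind this worry is scant and supplies no value for f, so I have to measure it.

First, I will outline grey and white matter and keep their counts apart, using the same rostral distance throughout.

Second, I will thaw sections and stain CC1, clusterin and NeuN together. Scoring overlap within single cells, in injured versus sham mice, will give my estimate of f.

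Third, I will review shapes. A big soma around a large, pale nucleus suggests a neuron, and I must not call a cell glial merely because its NeuN has faded after injury.

Fourth comes the stain that the claim depends on: CC1, clusterin and SOX10. Only CC1 cells with nuclear SOX10 will enter my grey matter oligodendrocyte tally. Each mouse gets one clusterin percentage for those cells and another for neurons.

Fifth, I will see whether injured mice still exceed shams under that definition. They might, since oligodendrocytes could be responding too. White matter can be counted now because CC1 remains dependable there, although it cannot tell me what the ventral horn cells are.

If the stains are not ready for the meeting, my paragraph will say that clusterin is present in grey matter cells whose identity is unresolved and may be neuronal. Any statement about oligodendrocytes will cover white matter only.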